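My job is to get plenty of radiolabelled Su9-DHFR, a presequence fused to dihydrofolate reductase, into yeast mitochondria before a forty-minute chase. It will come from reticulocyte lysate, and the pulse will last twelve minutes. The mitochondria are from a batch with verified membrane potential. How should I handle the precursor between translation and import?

Most people would question the mitochondria's energy state, but that has been checked. My own temptation is to precipitate the precursor and unfold it in urea, a treatment that acts on everything attached to it. Removing a barrier often removes delicate associations too. Detergent used to let antibodies into cultured Toxoplasma cysts, for instance, can wash away the very membrane protein being sought.

Here the casualties would probably be lysate targeting factors. That explanation is tentative for Su9, but the treatment can reduce import with this strong presequence, costing me signal.

So I will use no ammonium sulfate or urea unless a direct comparison favours them. The precursor stays in undiluted lysate until I mix it into 50 µg of mitochondria, prewarmed to 30°C with 2 mM each of ATP and NADH. I will titrate for maximal loading and stop the pulse with a tenfold dilution in ice-cold sorbitol buffer.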